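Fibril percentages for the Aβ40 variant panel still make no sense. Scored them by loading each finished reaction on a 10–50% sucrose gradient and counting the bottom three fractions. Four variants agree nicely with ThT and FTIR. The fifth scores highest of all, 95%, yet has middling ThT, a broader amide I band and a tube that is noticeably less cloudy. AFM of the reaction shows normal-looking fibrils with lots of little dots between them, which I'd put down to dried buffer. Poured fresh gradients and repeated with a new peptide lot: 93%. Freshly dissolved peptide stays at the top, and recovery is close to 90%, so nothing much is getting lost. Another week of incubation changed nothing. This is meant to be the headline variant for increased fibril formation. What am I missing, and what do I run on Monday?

Those little dots are probably peptide. I suspect the fifth variant makes dense oligomers that reach the same bottom fractions as its fibrils. That would explain the middling ThT, broader amide I band and lower turbidity. Hold off on the headline, because 95% could include both.

On Monday, pellet before running the gradient, using this variant and a well-behaved one. Dense synuclein oligomers can stay in the supernatant while fibrils pellet, but you'll need to validate that separation for Aβ40.

1. Spin unsonicated reaction in plain buffer at 100,000 × g for 30 minutes. Quantify supernatant against unspun sample. The difference is your provisional fibril content.
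2. Immediately run the supernatant on your gradient at 113,000 × g for 4 hours, alongside fresh peptide and whole reaction. Count supernatant peptide below the monomer zone as oligomer, even at the bottom.
3. Remove the sucrose and examine the bottom fractions by negative-stain EM or AFM. Include the pellets, whole reactions and a buffer blank, rinsing all the mica identically with water. Real oligomers should survive rinsing and be absent from the blank.

If fibrils remain in the supernatant, lengthen the first spin. If the dots pellet too, try 16,000 × g for 15 minutes, or a gradient run for a quarter of your usual time, collecting finer fractions and the pellet separately. Measure peptide, ThT and FTIR for each pool before rescoring the whole panel.

If the whole reaction's bottom fractions contain only fibrils, you may have a thinner or less bundled polymorph with a weaker ThT response, so compare widths and twist. If the dots are real, a variant that forms persistent nonfibrillar aggregates could still be your headline.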